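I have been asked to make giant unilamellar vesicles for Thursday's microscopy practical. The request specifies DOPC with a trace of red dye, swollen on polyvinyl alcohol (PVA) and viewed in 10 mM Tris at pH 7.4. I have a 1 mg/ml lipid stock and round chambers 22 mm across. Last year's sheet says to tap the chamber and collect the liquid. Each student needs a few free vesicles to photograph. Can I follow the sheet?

The shape in which vesicles grow on PVA depends on salt, and that shape decides how to release them. With around 150 mM NaCl, they form crowded hemispheres attached to the film, and tapping brings them off in clusters. In that case I would rely on sparse lipid and gentle pipetting just above the surface.

My buffer, though, is 10 mM Tris with no added NaCl. The vesicles should grow as separate, closed spheres that a light tap will free, so I can follow the sheet.

1. I will plasma clean the glass, spin coat it with 5% PVA of molecular weight about 145,000, and dry it at 50°C for 30 minutes.
2. I will spread 5 µl of my stock evenly over each 22 mm circle, which gives about 1.3 µg/cm².
3. The films then need at least two hours under vacuum, so I should start early on Thursday.
4. I will add 1 ml of the Tris buffer and wait about an hour. DOPC swells at room temperature, so I do not need a heater.
5. Meanwhile, I will treat the viewing chambers with 3 mg/ml beta-casein for five minutes to stop vesicles bursting on the glass.
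6. I will focus on the film and then a few micrometers higher, expecting to see separate spheres.
7. I will tap gently and move the suspension across with a cut tip.

The real test comes after transfer, when I want single vesicles of roughly 10–100 µm with no visible defects. If they are small or have tubules inside, I will handle the next batch more gently. Nothing in this request calls for changing the harvest, so tapping stays.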